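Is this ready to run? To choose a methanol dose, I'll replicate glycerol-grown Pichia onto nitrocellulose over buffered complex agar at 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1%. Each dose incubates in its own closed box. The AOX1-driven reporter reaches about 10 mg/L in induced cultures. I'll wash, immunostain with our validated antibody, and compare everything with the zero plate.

Methanol vapor drifting between plates would be most people's concern, and your boxes deal with that.

I also paused over using an unstimulated sample as the baseline, because leftover activity can dominate when there is enough material behind it. A weakened binding motif, for instance, can still inhibit a protein it is fused to, probably through sheer local concentration. Likewise, strains secreting grams per litre can blacken a blot without methanol, probably because their basal output saturates it.

Yours makes at least a hundredfold less, placing it among the weak secretors that give a visible dose response. Go ahead as written. Expect background at the bottom of the series and clear staining around 0.2%, and take the lowest dose that stains clearly.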